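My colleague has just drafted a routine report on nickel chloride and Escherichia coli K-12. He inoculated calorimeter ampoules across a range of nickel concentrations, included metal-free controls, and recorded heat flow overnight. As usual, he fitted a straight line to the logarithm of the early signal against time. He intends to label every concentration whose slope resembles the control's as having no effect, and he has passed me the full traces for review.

The proposed label goes beyond what was analyzed. Nickel could alter a metabolic phase that starts after the fitted window. It could also lower apparent nutrient affinity while the maximal rate rises, leaving the slope intact. The existing recordings can address both possibilities.

I recommend redrawing them with cumulative heat H as the abscissa and heat flow P as the ordinate. Split them into phases by their peaks and shoulders, keep the original H values, and discard transitions and final tails. For each portion, estimate maximal rate r0, depletion heat H0 and half-saturation constant Hf from P = r0·H·(H0 − H)/(H0 − H + Hf).

The revised report needs one panel per phase, showing x = Hf,control/(Hf,control + Hf,nickel) horizontally and y = x·r0,nickel/r0,control vertically. Reserve "no detected effect" for doses that remain near (0.5, 0.5) in every panel, judged against control variability. A purely leftward move is still an effect, with rate making up for affinity.

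Finally, he should check that the estimates survive different fitting windows and avoid treating a larger Hf as proof that nickel blocks uptake.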